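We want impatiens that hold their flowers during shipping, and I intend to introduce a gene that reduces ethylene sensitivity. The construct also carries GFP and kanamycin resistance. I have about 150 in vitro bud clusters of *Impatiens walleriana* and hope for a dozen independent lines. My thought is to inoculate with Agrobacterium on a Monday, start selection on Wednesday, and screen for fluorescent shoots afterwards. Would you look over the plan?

Most people would begin with two days, just as you propose, but these clusters show no GFP expression after one or two days of co-culture. After six or seven, roughly 30% express it. Your Wednesday transfer could make a good construct look useless, so leave the clusters with the bacteria for six days.

Immerse 5 mm clusters for 30 minutes in Agrobacterium at an OD600 of 0.5, in half-strength MS with 30 g/L sucrose and 0.2 mM acetosyringone at pH 5.4. Draw off the liquid and set them in 100 mm dishes on filter paper dampened with 40 µL of inoculation medium, without agar. Incubate at 24°C in the dark, checking for drying and overgrowth.

Next, move them to shoot induction medium with 250 mg/L carbenicillin and 50 mg/L kanamycin. Elongate and root the fluorescent shoots under selection. Confirm them by Southern blot, because fluorescence alone doesn't establish integration. About one explant in ten yields an independent transgenic plant, so 150 is a reasonable start.

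Inoculate on Tuesday and begin selection the following Monday.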